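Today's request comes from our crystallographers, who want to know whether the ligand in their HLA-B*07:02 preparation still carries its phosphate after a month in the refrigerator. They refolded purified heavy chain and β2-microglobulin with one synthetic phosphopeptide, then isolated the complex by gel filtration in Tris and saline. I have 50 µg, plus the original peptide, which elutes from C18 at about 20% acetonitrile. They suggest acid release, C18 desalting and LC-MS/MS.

HLA peptide spectra come from breaking the complex apart with acid and analyzing whatever survives cleanup, so the source of the complex decides what else reaches the instrument. When it comes from a detergent lysate, scarce peptides arrive with detergents, polymers and DNA. C18 can then lose the hydrophilic ligands and pass on contaminants that suppress ionization. For that material I would choose a hydrophilic interaction (HILIC) tip. Ahead of capillary Fe-IMAC, I would also use nuclease with magnesium and esterify in 15-minute rounds.

This complex, though, was assembled from purified components and finished in simple buffer. There is no lysate to contribute detergent or DNA. Its only ligand is abundant, binds C18, and elutes early enough that limiting acetonitrile to hold back β2-microglobulin should cost me little. I need no enrichment, and therefore no esterification. Their suggestion is right, and I will proceed as follows.

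1. I will acidify about 5 µg of complex with trifluoroacetic acid to roughly pH 2, freeing the peptide.
2. I will wet a C18 tip with acetonitrile and equilibrate it twice with 0.1% trifluoroacetic acid.
3. I will load slowly and rinse twice with that solution to remove Tris and salt, saving the flow-through until I have an answer.
4. I will collect the peptide in acidified 30% acetonitrile, comfortably above its elution point, leaving most protein behind.
5. After drying, I will redissolve it in 0.1% formic acid and inject about a picomole.
6. I will put the original peptide through identical handling and run it after a blank.

Matching retention time, precursor mass and fragments will confirm the phosphorylated ligand. I will also look for a separate chromatographic peak 79.966 Da lighter, which would indicate dephosphorylation. The two forms may ionize differently, so I would need standards of both before reporting an exact percentage.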